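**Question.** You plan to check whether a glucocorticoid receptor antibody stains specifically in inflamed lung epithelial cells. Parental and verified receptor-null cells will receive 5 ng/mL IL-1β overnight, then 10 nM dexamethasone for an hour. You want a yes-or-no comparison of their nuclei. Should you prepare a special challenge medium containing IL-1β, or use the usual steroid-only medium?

**Model answer.** The usual medium withdraws a stimulus before the readout, which can erase even an effect that took hours to arise. That misleads only if the conclusion depends on the effect surviving.

Overnight IL-1β lowers nuclear receptor by about 30% when it remains during the challenge, but not detectably after washout. The parental signal may well differ between the two media, then. Yet either leaves plenty of receptor to stain, while the null cells have none, and no effect size is being borrowed or measured.

Use the steroid-only medium for both lines, image them with identical settings, and look for parental nuclear staining that is absent from the null cells.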